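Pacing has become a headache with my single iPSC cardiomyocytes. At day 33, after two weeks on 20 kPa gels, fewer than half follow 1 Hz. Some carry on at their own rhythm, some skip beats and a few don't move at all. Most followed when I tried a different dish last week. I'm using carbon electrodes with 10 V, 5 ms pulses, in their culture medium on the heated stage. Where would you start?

I'd start with the capture threshold, since 10 V may be marginal, depending on electrode spacing. Try these in order on one dish:

1. Use fresh medium, confirm 37°C in the dish, and supply CO2 or HEPES, since pH drifts quickly.
2. Submerge clean, well-soaked electrodes, with the field along the cells' long axes. Raise biphasic pulses from about 5 V/cm, trying 10 ms if needed, and work 20% above threshold.
3. Count unpaced beats. Cells faster than 1 Hz need pacing at 1.5 to 2 Hz.
4. Try 0.5 Hz on cells that skip. Capture suggests slow recovery between beats.
5. If you use RPMI, which has only about 0.4 mM calcium, try Tyrode's with 1.8 mM.

If cells remain motionless, check viability and compare a sister dish before blaming the batch. If both are declining in glucose medium, your next batch may last longer kept in lactate medium from selection onward. This varies between labs, so compare the two media on sister gels.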